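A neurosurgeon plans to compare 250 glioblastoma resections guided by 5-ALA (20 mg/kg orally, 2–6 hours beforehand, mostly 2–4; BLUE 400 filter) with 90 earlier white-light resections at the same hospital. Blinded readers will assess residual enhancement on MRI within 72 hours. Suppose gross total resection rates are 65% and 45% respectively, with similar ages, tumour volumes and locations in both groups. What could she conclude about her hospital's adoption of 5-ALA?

The difference is 20 percentage points, with a 95% confidence interval that I put at roughly 8 to 32, so chance is a poor explanation. I need to ask what else separates the groups besides the dye.

One possibility is that the variable dosing interval leaves some tumours too dim. Porphyrin accumulates over several hours and persists for hours more, however, and most patients fall in the standard 2–4 hour window, with resection continuing well after that. Many tumours would have to be barely fluorescent to matter, which is unlikely. Any such cases would also shrink the benefit, and they belong in an assessment of 5-ALA as her hospital actually uses it.

The more substantial difference is calendar time. Surgeons gain experience, and navigation, mapping and willingness to pursue complete removal can all change. Similar ages, volumes and locations reassure me about case mix, while blinded reading of early MRI gives both groups a comparable endpoint, but neither cancels changes in surgical practice. To explain everything, those changes would have to deliver one extra complete resection in every five patients. I could believe that gradual progress contributes several points, but the whole gap would probably need something conspicuous, such as intraoperative MRI or a new specialist team, and nothing like that is described. Plotting rates by year and surgeon would help distinguish a step at adoption from an existing trend.

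She can conclude that adopting 5-ALA was associated with a rise in gross total resection from 45% to 65%, about 1.4-fold, in comparable patients. I think fluorescence guidance probably accounts for much of that, since it reveals precisely the residual tumour that the MRI scores. She should report it as a historical comparison that cannot assign every point to the dye, and that does not itself establish better survival or neurological outcomes.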